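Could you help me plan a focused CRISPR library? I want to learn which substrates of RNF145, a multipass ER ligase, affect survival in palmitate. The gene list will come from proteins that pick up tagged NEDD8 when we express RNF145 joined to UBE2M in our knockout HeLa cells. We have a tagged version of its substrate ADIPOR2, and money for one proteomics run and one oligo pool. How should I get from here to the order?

Most people would swap the RING for UBE2M, leave everything else intact, and order guides against the top hits. But such a membrane-embedded fusion can be expressed and nearly inactive. Your library would then target purification background.

Spend a few blots before spending either budget. Alongside that design, fuse UBE2M to the smallest plausible cytosolic binding segment and to a longer version including the adjacent region, both without the RING. Soluble pieces can label membrane-anchored proteins, so don't dismiss them for lacking an anchor.

Express each with tagged NEDD8 in your knockouts. Check expression, then compare total conjugates and ADIPOR2 modification against unfused RNF145. Submit only fusions that raise both, ideally two, with unfused UBE2M as a control. Choose genes enriched over the controls, and confirm several with intact RNF145 before ordering.

The support for this comes from AMFR and may not carry over. RNF145 may recognize targets inside the bilayer, where fragments could miss them. If nothing passes, build your gene list another way.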